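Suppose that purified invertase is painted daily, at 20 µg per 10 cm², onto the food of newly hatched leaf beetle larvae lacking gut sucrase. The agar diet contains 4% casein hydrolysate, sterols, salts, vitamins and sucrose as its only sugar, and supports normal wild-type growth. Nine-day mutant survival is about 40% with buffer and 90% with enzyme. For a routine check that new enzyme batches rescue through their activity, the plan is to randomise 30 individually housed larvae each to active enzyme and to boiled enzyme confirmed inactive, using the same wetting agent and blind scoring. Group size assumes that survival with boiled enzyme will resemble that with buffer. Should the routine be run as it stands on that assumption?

So the group size works if boiled enzyme behaves like buffer. What could it still do for a larva once the activity is gone? It's still protein, and these animals are short of usable food, so let's put a number on that. Twenty micrograms over 10 cm² is 2 µg per cm² each day. Just the top millimetre of a 4% casein hydrolysate diet holds about 4 mg per cm², which is two thousand times more. Even nine days of painting adds under half a percent to that layer. And the diet supports normal wild-type growth, so there's no missing amino acid for that trace to supply.

What about carbohydrate, since that's what they can't get? Invertase can be heavily glycosylated, but even if the glycans weighed as much as the protein and were fully digestible, we'd still be offering micrograms among milligrams of food. Active enzyme can matter at that dose because each molecule splits sucrose over and over. Boiled enzyme can only be eaten once.

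Now, the active enzyme may split the sucrose on the food before the larvae swallow it. That would matter if we were claiming it works in the gut, but either location counts as rescue through activity. Residual activity in the control would narrow the gap, but it's confirmed inactive. The wetting agent is the same in both arms, and a trace of denatured, purified protein is far too little to make a barrier to feeding. Individual housing removes cannibalism and shared-dish effects, and randomisation and blind scoring cover allocation and judgement.

Then are thirty enough? We'd expect about 27 survivors against 12. That's a 50-point difference with a standard error of about 10 points, giving power above 95%. Even if control survival drifted up to 50%, we'd still have roughly 90% power, so the assumption doesn't have to be exact.

Survival on boiled enzyme is still an expectation, but it's a well-founded one, and the routine measures it directly every time. I'd run it as it stands, with thirty larvae in each group.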